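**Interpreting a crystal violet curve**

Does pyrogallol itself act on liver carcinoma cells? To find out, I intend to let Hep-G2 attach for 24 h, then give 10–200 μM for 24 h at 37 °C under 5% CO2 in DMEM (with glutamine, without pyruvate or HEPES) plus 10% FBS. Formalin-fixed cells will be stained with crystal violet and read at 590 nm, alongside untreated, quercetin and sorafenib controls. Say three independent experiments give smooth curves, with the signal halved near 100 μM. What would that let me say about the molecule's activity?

Crystal violet measures how much cell material remains attached, whatever caused the loss. Pyrogallol oxidises readily in warm, aerated DMEM, producing hydrogen peroxide and quinones within minutes to hours. Could that peroxide account for your curve? At 100 μM pyrogallol, roughly tens of micromolar or more could form, which reaches the range that injures cultured cells. Your medium lacks pyruvate, which would scavenge it, and serum and cellular catalase cannot be assumed to give full protection. Peroxide would also rise smoothly and reproducibly with dose, and none of your controls would identify it.

You could therefore say that adding about 100 μM pyrogallol halves attached biomass in this medium, but not that pyrogallol itself acts on the cells. Peroxide made in the medium probably contributes substantially.

Repeat the curve with catalase, using heat-inactivated catalase for comparison, and measure peroxide in cell-free medium containing pyrogallol. Strong rescue would implicate peroxide, while any remaining toxicity could belong to pyrogallol or its other oxidation products.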